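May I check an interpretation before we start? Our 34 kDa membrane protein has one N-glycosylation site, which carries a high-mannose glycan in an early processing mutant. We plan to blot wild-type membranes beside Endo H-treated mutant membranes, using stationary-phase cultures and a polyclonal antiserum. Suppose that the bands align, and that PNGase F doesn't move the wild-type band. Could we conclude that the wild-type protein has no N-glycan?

Both observations would argue for absence from a failure to see a difference. That works only if you know the smallest difference your method reveals. You can't calculate this limit from mass, because charge, shape and SDS binding also affect where a band stops.

Your comparison band still has one GlcNAc on it, so alignment could equally mean that the wild type trims its glycan down to a stub. The unchanged band doesn't settle things either. A small shift might be unresolved, and lone GlcNAc residues and core α1,3-fucosylated glycans resist PNGase F. You could end up reporting an empty site and missing extensive processing.

Your gel may be able to do better. At this protein size, the Endo H product can run detectably above the PNGase F product, for all that the sugar adds just 0.2 kDa. This is known for only one protein, and probably isn't purely a mass effect.

Digest the mutant material fully with each enzyme, then load Endo H, PNGase F and untreated wild type in that order, keeping the bands slim and equally dark. If the digests reliably separate, wild type at the lower height supports an absence of sugar, while a slightly higher position suggests a remnant. If they don't separate, leave the question open until you have mass spectrometry.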